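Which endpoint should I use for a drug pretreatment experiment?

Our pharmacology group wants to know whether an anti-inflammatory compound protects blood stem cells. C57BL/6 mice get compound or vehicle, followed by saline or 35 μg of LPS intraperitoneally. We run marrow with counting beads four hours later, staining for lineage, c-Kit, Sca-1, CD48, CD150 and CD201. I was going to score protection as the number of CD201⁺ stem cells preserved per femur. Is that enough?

That score could credit your compound with saving cells that were never lost. LPS strongly lowers CD201 on stem cells by four hours, with little expected change in their conventionally defined number. A drug that merely preserved the marker would appear to prevent depletion.

Use live, single Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells as the primary endpoint, gated alike in every arm. Convert to cells per femur by multiplying the cell-to-bead event ratio by beads added and dividing by the proportion of marrow stained. Resist exchanging Sca-1 for CD201, since that brings the artifact back.

For secondary endpoints, measure CD201 brightness, percent positive and both subset counts, with a fluorescence-minus-one tube setting the cutoff. If the compound keeps CD201 high while totals match across arms, conclude that it blunts the marker response. Showing that it preserves function takes transplants.

The stability of the total is not widely established, and your compound could affect the other markers. Examine Sca-1 and c-Kit intensity in all arms, including compound alone, before interpreting any difference.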